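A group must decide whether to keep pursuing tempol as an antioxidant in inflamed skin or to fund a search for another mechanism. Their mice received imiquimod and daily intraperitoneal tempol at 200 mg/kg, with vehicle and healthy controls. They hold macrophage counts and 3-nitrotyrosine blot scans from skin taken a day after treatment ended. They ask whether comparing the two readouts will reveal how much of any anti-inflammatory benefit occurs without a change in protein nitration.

A hasty analysis would read fewer macrophages alongside unchanged nitration as evidence for another mechanism. Yet these samples could look that way even if tempol suppressed nitration after every dose.

To see why, let N be the amount of nitrated protein, P its production rate and k its removal rate constant:

dN/dt = P − kN.

If removal were negligible, N would sum all past production, and each dose would leave a permanent deficit. If removal is fast, N stays near P/k and reflects recent conditions. Once the drug clears and production recovers, the deficit shrinks as exp(−kt), where t is the time since recovery.

Rapid turnover is an untested explanation, but it fits how the signal behaves. It drops within 30 minutes of tempol and regains diseased levels by 24 hours, even when pathology improves. The decision therefore requires new samples.

1. Treat a separate cohort, so that acute dosing cannot disturb other readouts, and collect skin 30 minutes after its last tempol or vehicle injection. Include healthy controls.
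2. Match the time since cream application, stagger injections to equalize the interval, and snap-freeze immediately.
3. Collect further tempol and vehicle groups at 24 hours to test persistence.
4. Homogenize in 2% SDS with protease inhibitors and blot about 50 µg of protein. Because many proteins are nitrated, calculate S = whole-lane signal / GAPDH signal.
5. Verify that S is higher in diseased vehicle skin than in healthy skin. At each time, calculate R = mean tempol S / mean vehicle S, with its uncertainty.

An R clearly below one early and near one later indicates transient suppression. That keeps the antioxidant explanation open, although it neither proves that lower nitration causes the benefit nor measures its share. Evidence on timing is sparse, so sample intermediate times before estimating total daily suppression.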